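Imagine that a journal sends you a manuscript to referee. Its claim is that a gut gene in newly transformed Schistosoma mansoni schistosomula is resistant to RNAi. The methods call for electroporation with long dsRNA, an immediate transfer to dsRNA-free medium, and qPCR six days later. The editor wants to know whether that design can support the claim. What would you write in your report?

Most referees would check the primers and accept the delivery, but this protocol barely lowers even easily silenced gut transcripts. Soaking alone removes over three quarters. If the larvae take their dose by swallowing, that transfer cuts off the supply. Since laboratories get differing results, ask the authors to check directly: their protocol against six unpulsed days in 30 µg/ml dsRNA, in at least two batches, with irrelevant-dsRNA controls and day-six qPCR. Recommend major revision, and make the claim of resistance conditional on that comparison.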